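If you mapped accessible DNA for a living, you would assume that the tagging enzyme's usual 37 °C serves for any nuclei. But fixed nuclei give better promoter signal at 55 °C, while unfixed nuclei do worse there, perhaps for lack of protective crosslinks. Chemically altering a sample can change which conditions bring out its best.

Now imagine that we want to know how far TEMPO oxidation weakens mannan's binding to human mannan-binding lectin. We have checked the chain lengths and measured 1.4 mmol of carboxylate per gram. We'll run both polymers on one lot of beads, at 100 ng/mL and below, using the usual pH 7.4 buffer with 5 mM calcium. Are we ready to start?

Notice that we have altered the sample and kept the original's recipe. Whenever you do that, the cost of the alteration gets mixed up with the cost of an unsuitable setting. Oxidation is our fixation, calcium is our temperature, and we would blame oxidation for too much.

Some of you will calculate that there is only 0.14 µM carboxylate, and declare the calcium ample. Your arithmetic is right, yet 5 mM still understates the derivative's binding. At 30 mM and above, a portion comes back, possibly through charge screening or a change in conformation. Unlike unfixed nuclei, the native polymer pays no penalty.

So before starting, make three buffers, with 5, 30 and 100 mM calcium. Carry dilutions of both polymers through every step in each. Compare them at the lowest level beyond which the gap closes no further, adding levels if needed, and show your readers all the curves.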